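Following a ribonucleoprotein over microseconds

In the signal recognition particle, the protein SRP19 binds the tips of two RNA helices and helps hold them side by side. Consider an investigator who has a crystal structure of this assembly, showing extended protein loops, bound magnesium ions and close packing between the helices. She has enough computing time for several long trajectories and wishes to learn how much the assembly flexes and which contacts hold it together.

The choice of water can decide whether such an assembly survives. Polarizable O3P seems attractive because fixed charges tend to make electrostatic contacts too strong. Paired with ff19SB/OL3, however, it can disrupt protein structure over hundreds of nanoseconds. Production should therefore use fixed-charge water. Even then a control is necessary, because OPC sometimes dismantles interfaces and intricate RNA folds as runs reach microseconds.

**Preparation.** Locate the vulnerable features, namely long loops, free termini, metal sites and RNA tertiary contacts. Prepare two systems, ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E. The second favors tighter interfaces and may be safer for folds that depend on 2′-OH groups. Restrain or bond structural metals. Allow at least 10 Å of padding, and add 0.15 M salt parameterized for the chosen water.

**Simulation.** Minimize each system. Equilibrate in four stages, holding first every solute atom, next the heavy atoms, next the backbone, and finally nothing. Obtain about four replicas of 500 ns each before continuing. Suitable OPC conditions are NPT, 310 K and 4 fs steps with hydrogen mass repartitioning.

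**Analysis.** Above all, compare interface and tertiary contacts between the systems as functions of time, since early stability can be temporary. Apply both a strict hydrogen bond definition (under 3.0 Å, over 135°) and a loose one (under 3.5 Å, over 120°), never comparing across definitions.

Compute a separate RMSD for each partner, as the protein can fail beside intact RNA. Large, widely scattered protein values suggest damage. Locate any added motion through residue fluctuations, metal distances, principal component loadings and direct viewing. An unraveling terminus easily passes for broader sampling.

**Limits.** The O3P evidence is narrow and lacks validation in solution, and gentler settings might help. Evidence for interface loss in OPC is narrower still. Paired runs reveal dependence on the model, but cannot establish accuracy.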